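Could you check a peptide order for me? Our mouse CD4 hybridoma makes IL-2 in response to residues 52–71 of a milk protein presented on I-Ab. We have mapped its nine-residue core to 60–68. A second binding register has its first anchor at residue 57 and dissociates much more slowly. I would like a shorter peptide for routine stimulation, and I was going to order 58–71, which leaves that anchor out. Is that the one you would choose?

Order 56–71, keeping four native residues before your core, including the rival anchor. Those outer residues can contribute severalfold to potency, and glycines only partly replace them. Cutting them may cost more than the other register does, since slow dissociation alone does not establish competition.

This default rests mainly on one epitope and one allele, so check it. Titrate the parent alongside 56–71, 57–71, 58–71 and 56–71 with glycines at 56 and 57, using identical terminal chemistry. Accept a shorter version only if both EC50 and maximal IL-2 hold across repeats.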